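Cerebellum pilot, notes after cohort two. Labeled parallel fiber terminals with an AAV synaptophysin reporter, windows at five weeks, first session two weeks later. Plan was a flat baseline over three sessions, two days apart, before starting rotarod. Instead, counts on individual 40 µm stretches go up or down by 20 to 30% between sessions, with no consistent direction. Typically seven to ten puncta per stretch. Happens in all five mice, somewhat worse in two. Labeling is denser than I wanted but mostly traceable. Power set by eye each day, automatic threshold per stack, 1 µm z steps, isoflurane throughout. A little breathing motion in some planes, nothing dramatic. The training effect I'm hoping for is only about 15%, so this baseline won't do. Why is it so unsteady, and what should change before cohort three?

My best bet is measurement noise, magnified by tiny counts. With seven to ten puncta, two borderline calls produce the whole swing, and changing power and threshold daily invites exactly that. Adult parallel fiber boutons should be mostly stable over two days. Neighboring fibers and breathing probably add errors, and the two worse mice may have poorer windows.

Before cohort three:

1. Measure the noise. I'll image the same fields twice within an hour, remounting and resetting power as usual. Similar swings would confirm measurement error. If back-to-back stacks at fixed settings also disagree, motion or scoring is contributing.

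2. Rescore cohort two. I'll register the stacks, normalize to stable puncta nearby and follow individual boutons in 3D, blind to session order. Separate thresholds, starting around twice shaft intensity for a gain and below 1.3 times for a loss, should stop borderline puncta from flickering. Many vanishing and returning at the same spot would implicate detection.

3. Standardize acquisition. I'll meter power under the objective daily, hold it constant per field, probably at 20 to 40 mW, and fix PMT gain. Steps of 0.5 µm, with several fast frames registered before averaging, should handle the breathing. Isoflurane stays at 1 to 1.5% and body temperature at 37°C.

4. Count more. I want 30 to 40 stretches per mouse, or about 300 puncta. Independent errors of 25% would average down to 4 or 5%, though session-wide bias won't. The mouse remains my n.

5. Label more sparsely. I'll test five- and tenfold dilutions, or dilute Cre with a Cre-dependent reporter to preserve brightness.

If same-day repeats agree but days differ, I'll suspect healing or rising expression and wait four weeks after surgery.

Rotarod starts once per-mouse baselines hold within about 5%, with untrained controls alongside and group sizes based on that variance. If counts stay noisy, I'll fall back on gains and losses along only the best-isolated fibers, with a cytosolic fill.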